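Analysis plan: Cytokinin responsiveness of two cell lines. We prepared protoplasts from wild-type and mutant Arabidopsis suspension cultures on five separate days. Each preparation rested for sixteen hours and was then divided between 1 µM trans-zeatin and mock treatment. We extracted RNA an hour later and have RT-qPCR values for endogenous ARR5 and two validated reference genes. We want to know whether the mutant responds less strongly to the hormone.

Keep the sixteen-hour samples and analyse them by ordinary relative quantification. An overnight rest causes trouble when the readout is live light from a transfected ARR5 promoter-luciferase construct. There, basal signal climbs, presumably through accumulated enzyme, and obscures induction. Such assays should start about six hours after transfection, with ARR2 co-expressed to enlarge the weak reporter response. Our readout is the cells' own transcript, which responds similarly at six and sixteen hours. No stored luciferase contributes to it, so we need neither an earlier start nor added ARR2.

1. Average technical replicates, and calculate ΔCt as the ARR5 Ct minus the mean reference Ct.
2. For each preparation, calculate ΔΔCt = ΔCt(zeatin) − ΔCt(mock). With amplification efficiencies near 100 percent, fold induction is 2^(−ΔΔCt).
3. Compare ΔΔCt between lines with a paired t-test, pairing by preparation day.
4. Report the ratio of mutant to wild-type induction with its 95 percent confidence interval.

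We will also show the mock values, since a difference in resting expression affects how fold induction is interpreted.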